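Acceptance rules written for textbook positives turn away the odd but genuine ones. I've just read of two. Requiring that each of two proteins can fish the other out of an extract rejects real members of a complex. Many pairs work only one way, possibly because a capture tag is hidden.

Similarly, when bacteria are sorted by binding to a protein, keeping only species also detected before sorting loses true binders that began too rare to see. Both sets of rejects need an independent test.

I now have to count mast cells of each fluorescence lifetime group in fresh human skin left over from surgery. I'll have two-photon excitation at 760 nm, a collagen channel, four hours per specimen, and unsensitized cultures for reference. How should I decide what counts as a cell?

Whatever criterion I choose will act before classification, so a group that struggles to meet it will look rare. A brightness minimum would be my two-way test, and dim cells my overlooked bacteria. I suspect that I'd shortchange the long-lifetime group.

The cultures suggest otherwise, but living dermis reverses their order, for no known reason: short-lifetime cells are about 2.5 to 2.7 times brighter. Excised skin may have a different ratio, so I'll measure both groups at matched depths first. I'll set exposure and threshold for the dimmer, reserving triple the time at fixed, safe power. For independent evidence, I'll search collagen gaps for granular cells about 10 µm across, then rescan longer with a lower threshold to see whether the long-lifetime fraction grows.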